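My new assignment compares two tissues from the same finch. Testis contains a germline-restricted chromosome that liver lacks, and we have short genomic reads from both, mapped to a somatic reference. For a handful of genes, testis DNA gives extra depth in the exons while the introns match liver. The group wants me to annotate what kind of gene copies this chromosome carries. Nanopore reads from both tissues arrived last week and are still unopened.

Before calling these retrocopies, I have to ask whether intronic reads could have mapped. Complete copies with heavily diverged introns would also add depth only at exons. The Nanopore reads can carry an alignment across such introns, so I'll map them genomically and look for testis excess throughout, with far more intronic than exonic variants. Finding no excess wouldn't exclude retrocopies, which standard settings can miss. I'll also realign candidates, clipped and unmapped reads included, in a separate splice-aware run. I'll write "retrocopy" only where genomic reads join one exon to the next.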